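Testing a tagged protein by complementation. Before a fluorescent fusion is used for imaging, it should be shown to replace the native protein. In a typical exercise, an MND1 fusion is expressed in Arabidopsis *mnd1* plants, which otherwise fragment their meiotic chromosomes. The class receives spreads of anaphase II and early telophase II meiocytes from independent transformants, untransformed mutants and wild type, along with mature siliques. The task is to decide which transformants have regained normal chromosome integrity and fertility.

Use a straightforward comparison with the controls. Count fragments and bridges in each cell, aiming for roughly 50 or more cells per line across several plants. For each plant, calculate the number of fragmented cells divided by the number examined. Retain the fragment counts too, since a partly functional fusion may lessen damage without producing many flawless cells. Then count seeds per silique.

Spreads can exaggerate rescue when they show only stages at which sisters remain joined. In particular, the univalents of a suppressed mutant may look sound in meiosis I although they carry breaks, probably because cohesion supports the pieces. The class material comes from after sister separation, when that support has gone. Its appearance can therefore be taken at face value, with no adjustment or further round of spreads.

Accept lines whose fragmentation and seed set approach wild type, and describe intermediate lines as partially complemented. Wild type is the proper fertility standard because these plants retain DMC1, and a working fusion should allow normal pairing and segregation.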